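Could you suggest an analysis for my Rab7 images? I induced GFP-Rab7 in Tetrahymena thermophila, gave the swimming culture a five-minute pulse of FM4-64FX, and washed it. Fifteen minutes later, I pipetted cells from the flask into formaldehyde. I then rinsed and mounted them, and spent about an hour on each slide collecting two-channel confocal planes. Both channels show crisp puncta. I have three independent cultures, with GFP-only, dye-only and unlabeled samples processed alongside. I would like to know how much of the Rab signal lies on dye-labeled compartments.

You can run a standard overlap analysis on all your intact cells.

An hour on one slide would worry me with live, immobilized Tetrahymena. Those can develop apparent multivesicular phagosomes that collect FM4-64, increasingly with time under the coverslip and especially in polyethylene oxide. One then inspects the dye channel and keeps only cells with few or none. Your cells went from the flask into fixative, so they were dead before mounting and could not respond to it. You need no such exclusion.

1. Include every cell that is unbroken, in focus and unsaturated. Choose planes by a consistent anatomical rule, such as passing through the middle of the macronucleus.

2. Examine the single-label samples for bleed-through and the unlabeled sample for autofluorescence, which both food vacuoles and fixation can contribute. Confirm channel alignment with multicolor beads.

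3. Outline each cell and subtract the background from each channel.

4. Threshold the two channels separately to keep the bright structures, using the same rule across the whole dataset.

5. Sum the GFP intensity in pixels belonging to both masks, and divide by the GFP intensity in the entire GFP mask. This fraction answers your question.

6. Make the matching calculation for the dye, dividing its intensity in the shared pixels by its intensity in its own mask. The two fractions can differ considerably, since the Rab may occupy compartments that the pulse never reached.

7. Repeat the calculation with slightly higher and lower thresholds to see whether your conclusion depends on the cutoff.

8. Average the cells within each culture, and report the three culture means with their spread.

Describe the result as overlap after a fifteen-minute chase. Trafficking stopped at fixation, so the first and last cells you photographed represent the same moment in the dye's journey.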